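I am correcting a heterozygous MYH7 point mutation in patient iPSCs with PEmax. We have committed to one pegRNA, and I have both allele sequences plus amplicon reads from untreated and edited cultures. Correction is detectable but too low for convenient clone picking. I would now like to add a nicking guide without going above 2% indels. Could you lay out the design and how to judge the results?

Look first for PE3b guides, which match the corrected sequence, and include NAG PAMs. These guides nick the mutant allele mostly after correction, whereas ordinary PE3 guides allow simultaneous nicks and more indels. An NGG-only search often misses every such option.

1. Write out the mutant and corrected sequences. On the corrected strand opposite the pegRNA protospacer, list all 20-base protospacers followed by NGG or NAG.
2. Mark those whose protospacer is changed, or whose PAM is created, by correction. Do not exclude nearby nicks. Turning NAG into NGG is only partly selective, since the original is already targetable.
3. Order the marked guides from both PAM classes. Prioritize new PAMs and changes within roughly ten bases of the PAM, choosing NGG when selectivity is similar.
4. Complete the panel with NGG PE3 guides nicking about 40–100 bases to either side.
5. For U6 spacers that lack an initial G but have G second, consider trimming to 19 bases instead of adding one. This practice is extrapolated from pegRNAs.
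6. Sequence replicates, including untreated and pegRNA-only cultures. From fractions of correct, indel-free reads, compute correction = (treated − baseline)/(1 − baseline). Your untreated baseline should be near one half because of the healthy allele.
7. Among guides below 2% indels that outperform the pegRNA alone, select the best correction-to-indel ratio. If none passes, leave out the nick.

Should editing remain clean but low, try non-nicking guides with 14–15-base spacers, about 30–60 bases from the pegRNA on either strand. Hope for a doubling at best, and measure indels again.

The case for NAG nicking rests on very little evidence, and your single-base change may discriminate imperfectly. Your controls will show whether a guide is useful or simply inactive. Do not assume NAG also works for pegRNAs, and revisit the PAM rules if you switch Cas9 variants.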